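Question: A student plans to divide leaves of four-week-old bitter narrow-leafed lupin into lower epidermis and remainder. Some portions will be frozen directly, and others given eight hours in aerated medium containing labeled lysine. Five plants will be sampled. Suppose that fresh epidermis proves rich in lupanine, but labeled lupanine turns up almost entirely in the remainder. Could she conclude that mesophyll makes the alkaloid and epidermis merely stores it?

Model answer: Her inference treats failure in an isolated part as evidence of inactivity in the whole. That holds only if the part keeps working and retains its product after separation. Otherwise, the procedure intended to remove transport creates an absence of its own.

The epidermis of this species does not meet the condition. It loses nearly all its existing alkaloids within six hours in medium, as her unlabeled lupanine values should reveal. Cell death, metabolism and export are all possible, so analyzing the medium might not help. Moreover, the remainder includes the upper epidermis, and its signal cannot be assigned to mesophyll. Her conclusion would misclassify a major producer as a store.

She should postpone dissection until labeling is over. Whole detached leaves should receive 5 mM labeled lysine continuously through the petiole, with at least three peeled and frozen at each of 0, 6, 10, 18 and 24 hours. Scraping the exposed face of the frozen remainder gives mesophyll with some veins. The source should tend to lead in both labeled lupanine and percent labeling, calculated as 100 × labeled / (labeled + unlabeled). Labeled lysine measurements would test for preferential delivery, and quantitative PCR for lysine decarboxylase and copper amine oxidase would locate the pathway independently.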